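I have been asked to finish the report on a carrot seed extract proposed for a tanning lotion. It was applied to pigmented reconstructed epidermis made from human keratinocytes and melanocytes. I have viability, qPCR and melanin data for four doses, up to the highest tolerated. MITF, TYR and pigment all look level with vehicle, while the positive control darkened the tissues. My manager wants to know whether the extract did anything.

Could it have lacked a signal to amplify? That happens in B16F10 monoculture, where keratinocyte input is missing and a positive control succeeds by bringing its own stimulus. There I would retest with an otherwise ineffective αMSH dose, roughly 0.2 nM, or add keratinocytes.

These melanocytes already live among keratinocytes, so the ordinary comparison holds. I will calculate 2^(−ΔΔCt) against vehicle tissues and compare melanin across doses. If the statistics agree with my first look, I will report no detectable stimulation in this model at the doses tested.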